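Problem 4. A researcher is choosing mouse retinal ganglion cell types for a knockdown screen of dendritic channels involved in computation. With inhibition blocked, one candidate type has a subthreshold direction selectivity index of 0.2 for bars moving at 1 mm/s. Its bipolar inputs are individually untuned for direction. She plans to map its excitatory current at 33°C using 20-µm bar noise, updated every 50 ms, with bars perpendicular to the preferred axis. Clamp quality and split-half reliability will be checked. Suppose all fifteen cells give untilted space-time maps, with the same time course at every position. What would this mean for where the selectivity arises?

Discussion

Start with what a tilt would show. Individually untuned bipolar cells can produce a tuned sum if slow inputs lie on one side of the field and fast inputs on the other, because motion from slow to fast makes their responses coincide. Identical time courses at every position argue against that arrangement, provided the measurement could have detected it.

At 1 mm/s, a bar crosses 100 µm in 100 ms, so useful delays would be tens of milliseconds or more. Updating every 50 ms smooths the map, but the current is sampled much faster, and shifts that large should remain visible. The 20-µm bars are finer than a bipolar receptive field and correctly oriented. Poor clamp and noisy estimates are already being checked, and agreement across fifteen cells at near-physiological temperature makes an accidental miss unlikely.

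Next, ask whether an untilted map guarantees equal currents in both directions. It means that the linear response is one spatial profile multiplied by one time course. Reversing the bar then leaves total charge unchanged, but it need not preserve the peak. If the profile is lopsided, one direction gives gradually rising drive and the other an abrupt onset, and passing these through the same temporal filter can yield different peaks. Noise mapping also averages over nonlinear interactions that a coherent sweep may recruit, such as priming through electrically coupled bipolar cells. With an index of only 0.2, corresponding to a response ratio of 1.5, a modest input asymmetry could explain a substantial share.

The result would therefore exclude, with good confidence, a spatial gradient of input kinetics under these conditions. It would make a postsynaptic origin more likely without establishing that dendritic channels are responsible. Before admitting this type to the screen, she should record excitatory currents to the same moving bars in both directions, with inhibition still blocked. Matching waveforms alongside a tuned voltage response would place the selectivity in the ganglion cell itself.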